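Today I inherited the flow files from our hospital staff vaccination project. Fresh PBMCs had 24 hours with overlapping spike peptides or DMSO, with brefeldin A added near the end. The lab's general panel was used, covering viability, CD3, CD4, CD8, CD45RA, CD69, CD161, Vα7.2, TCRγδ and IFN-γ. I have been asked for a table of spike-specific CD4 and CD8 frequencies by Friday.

Ordinarily I would gate CD4 and CD8, count IFN-γ+ cells and subtract DMSO, but that overcounts here. After 24 hours, most producers may be MAIT, γδ and NK cells, switched on by the true responders' IFN-γ. DMSO never starts that cascade, and requiring CD69 fails because the recruits express it too.

I will therefore take live CD3+ singlets, which loses NK cells, and cut out TCRγδ+ and Vα7.2+CD161-high populations before drawing CD4 and CD8. My table will give IFN-γ+ percentages of those cleaned parents, minus matching DMSO values. Next time I will request eight-hour cultures.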